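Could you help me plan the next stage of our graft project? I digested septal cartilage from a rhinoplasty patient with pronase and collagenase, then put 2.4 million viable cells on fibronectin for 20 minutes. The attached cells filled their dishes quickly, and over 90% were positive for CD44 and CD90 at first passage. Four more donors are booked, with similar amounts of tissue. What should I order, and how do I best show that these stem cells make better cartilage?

Your dishes probably filled quickly because about half of a septal digest can attach, far more than articular rates or progenitor frequency suggest. The markers do not establish stem cell enrichment, since unattached and unsorted cells also become positive in culture and grow similarly.

1. Expect 0.55 × 2.4 million, or about 1.3 million cells, allowing 35–70%. At 5,000 cells/cm², the top of that range needs 336 cm². Order five T75 flasks per donor, plus control flasks.
2. Estimate actual attachment as input minus cells in the supernatant and washes, and confirm it microscopically.
3. Most importantly, keep unattached and unsorted cells. Stain before and after culture, and compare at equal passage.
4. Assess glycosaminoglycan content and matrix staining after 21 days in alginate. Selection has not been shown to beat unsorted cells.
5. Test collagens I and II and bone, fat and cartilage differentiation in all three, because collagen findings and unattached cells' potential are contested.

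The evidence is sparse and laboratories report differing outcomes, so let your own donors decide. If no benefit appears, use unsorted digest. If you need progenitors, clone at low density and test sustained proliferation.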